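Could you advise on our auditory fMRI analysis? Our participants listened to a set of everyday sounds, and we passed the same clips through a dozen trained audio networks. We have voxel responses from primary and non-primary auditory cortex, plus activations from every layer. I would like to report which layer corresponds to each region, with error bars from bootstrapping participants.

Each sound evokes many network features, only some of which cortex shares. Regression can downweight the extras, whereas representational similarity analysis (RSA) counts them against a layer. Their winners can therefore differ, however tight your bootstrap looks.

Choose layers twice, by cross-validated ridge prediction and by RSA, which rank-correlates layer and region stimulus dissimilarities. Across network-region pairs, correlate the chosen relative depths between metrics, then between participant halves within each metric. If the halves agree much better, more listeners are unlikely to help. Claim only what both metrics support, possibly just the regions' order.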